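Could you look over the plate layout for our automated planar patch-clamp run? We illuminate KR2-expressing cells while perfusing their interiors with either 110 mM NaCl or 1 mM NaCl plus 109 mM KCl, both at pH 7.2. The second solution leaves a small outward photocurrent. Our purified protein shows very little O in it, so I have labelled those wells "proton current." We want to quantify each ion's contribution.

Add wells perfused internally with 1 mM NaCl plus 109 mM N-methyl-D-glucamine chloride, at identical pH and voltage. KR2 cannot carry that cation, but it weakly pumps potassium, so your label is premature. Subtract the new wells' current density from that in KCl to estimate potassium's share. Weak O does not identify protons, since its amplitude can vary without transport changing. Test them by varying internal pH from 6 to 9 beside a known proton pump. Published findings conflict, so verify the potassium contribution yourself by titrating it at constant sodium.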